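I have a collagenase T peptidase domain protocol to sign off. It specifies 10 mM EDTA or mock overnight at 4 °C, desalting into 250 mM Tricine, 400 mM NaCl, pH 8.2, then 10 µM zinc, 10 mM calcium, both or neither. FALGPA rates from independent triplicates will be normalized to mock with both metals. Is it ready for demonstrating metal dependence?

This is an argument from loss and recovery, and those fail when the agent causing the loss also blocks the recovery. With this domain, overnight 1,10-phenanthroline can do so, possibly by warping the zinc site. Neither metal nor both will then help, and the dependence is hidden.

That problem requires an irreversible strip. Our chelator is EDTA, and the domain, dose, buffer and substrate are those for which its effect is known to reverse. The combined zinc and calcium addition that recovery needs is there too.

I'll approve it as written. I expect a baseline well above zero and about a fourfold rise with both metals. Results from other labs are mixed, so I'll check that rise in our own data, which the planned samples already allow.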